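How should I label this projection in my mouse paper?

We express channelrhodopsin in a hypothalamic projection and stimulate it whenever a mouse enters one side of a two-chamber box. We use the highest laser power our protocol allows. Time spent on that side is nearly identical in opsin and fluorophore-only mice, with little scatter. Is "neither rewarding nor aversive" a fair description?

Optogenetic effects on behavior can shrink, vanish or switch sign as light increases. Your projection could therefore drive preference or avoidance at lower power, however precise the present null. Support comes from limited fly work, so check directly in your mice.

Test 1, 5, 20 and 100 percent of your measured power, keeping pulse timing constant and including fluorophore-only mice at each. Estimate each opsin-minus-control difference with multiplicity-adjusted intervals, test the group-by-power interaction, and confirm any effect in new animals. Until then, report no detected preference at that power and leave valence unassigned.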